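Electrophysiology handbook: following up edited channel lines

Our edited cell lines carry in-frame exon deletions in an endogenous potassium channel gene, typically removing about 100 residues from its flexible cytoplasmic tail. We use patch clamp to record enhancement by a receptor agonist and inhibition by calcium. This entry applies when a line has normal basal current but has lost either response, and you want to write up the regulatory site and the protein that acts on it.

1. Record the line simply as unresponsive. Losing an exon can disable a regulatory element encoded next to it, and normal basal current shows only that channels reach the surface and conduct.
2. In channel-null cells, express one isoform carrying successive deletions of 10 to 25 residues, covering the exon and both sides without gaps. This is the key step, because it distinguishes requirements inside the exon from those beside it.
3. Attach progressively shorter tail fragments to the channel core. A responsive construct lacking the exon shows that the exon is dispensable. If only flanking deletions fail and that flank suffices, assign the site there.
4. Express each response as (mutant − empty vector)/(wild type − empty vector), using matched recordings. Replicates separate weak regulation from none.
5. Fill each disruptive gap with scrambled or unrelated residues of the original length, and retest agonist and calcium separately. A restored response probably needs spacing, although the other response may need the sequence.
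6. Consider regulators last, using several small mutations that disrupt their binding. Regulation that persists without binding argues against the candidate.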